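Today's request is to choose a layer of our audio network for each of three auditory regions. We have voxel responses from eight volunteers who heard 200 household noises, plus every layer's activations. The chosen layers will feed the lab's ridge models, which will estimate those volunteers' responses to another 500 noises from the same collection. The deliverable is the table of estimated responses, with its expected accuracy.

Does it matter that another metric might pick another layer? It would if I were saying that a region corresponds to a particular stage of the network. Regression can downweight features that the brain lacks, whereas representational similarity analysis counts them against a layer, so each can give a stable but different winner. A correspondence claim needs both.

Here, though, the layer is an input to a ridge predictor, and the predictions are the product. That use fixes the metric. A layer with better matching dissimilarities and worse predictions would simply give us a worse table.

So I'll do ordinary model selection. I'll time-average the activations, choose the penalty and layer in inner cross-validation folds, and measure accuracy on outer folds of noises that played no part in either choice. Resampling those held-out noises will give me an approximate interval on accuracy. Then I'll select and refit using all 200 noises and generate the 500 estimates per voxel, noting which layer supplied each region's features.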